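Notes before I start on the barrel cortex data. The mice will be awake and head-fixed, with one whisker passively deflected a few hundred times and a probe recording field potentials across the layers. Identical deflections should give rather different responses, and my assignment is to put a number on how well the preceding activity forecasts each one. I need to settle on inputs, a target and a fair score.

The input that deserves my attention is the synchronization ratio. I could copy the usual 1–5 Hz over 1–50 Hz power, but that definition comes from anesthesia and understates predictability in awake barrel cortex. Tuning the numerator per recording raises held-out variance explained by about half, though most variability stays unexplained.

So I'll lock away 30% of trials. On the others I'll use 2-s prestimulus spectra and five-fold cross-validation to choose an upper limit between 5 and 40 Hz. I expect something near 27 Hz.

My other input is activation, the mean voltage over the last 10 prestimulus milliseconds minus the mean from −1000 to −200 ms. One channel near layer 4 will do, since more channels add nothing after tuning. No filter may smear the response backward.

My target is the first 25 ms of the response, minus onset voltage, reduced to two principal components. A Gaussian-kernel support vector machine will predict each weight's quintile mean. For each recording, I'll report the chosen band and variance explained on the locked-away trials, beside a shuffled-label score.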